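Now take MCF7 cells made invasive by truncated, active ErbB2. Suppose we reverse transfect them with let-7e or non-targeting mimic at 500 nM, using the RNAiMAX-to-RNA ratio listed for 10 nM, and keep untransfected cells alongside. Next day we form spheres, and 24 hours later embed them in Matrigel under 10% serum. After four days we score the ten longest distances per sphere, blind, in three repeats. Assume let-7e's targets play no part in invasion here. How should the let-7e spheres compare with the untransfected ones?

We should expect the let-7e spheres to show less outgrowth than the untransfected ones, if they form properly at all, because the transfection will be toxic.

We might hope that cell death would be too slight to matter, as it often is at 10 nM. But by holding the reagent-to-RNA ratio constant while raising the mimic to 500 nM, we also give fifty times the usual RNAiMAX. Cationic lipid can harm cells at just a few times the recommended dose, so we should expect extensive membrane damage and death. That much RNA may also compete with endogenous microRNAs and repress unintended transcripts.

We then form spheres only a day later, from depleted and stressed cells. These will probably be smaller or looser, with fewer healthy cells to move into the Matrigel. Survivors may recover somewhat over four days in serum, but they start well behind, and even the ten longest distances depend on how many cells set out. Blinding and three repeats cannot remove this difference, because the untransfected cells never receive the lipid.

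The non-targeting spheres should be similarly impaired, which would tell us that the loss is not specific to let-7e, although both groups may be too damaged to compare. We should repeat with roughly 10–30 nM mimic and the normal amount of lipid, confirm comparable viability and sphere size at embedding, and judge let-7e against the non-targeting mimic.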